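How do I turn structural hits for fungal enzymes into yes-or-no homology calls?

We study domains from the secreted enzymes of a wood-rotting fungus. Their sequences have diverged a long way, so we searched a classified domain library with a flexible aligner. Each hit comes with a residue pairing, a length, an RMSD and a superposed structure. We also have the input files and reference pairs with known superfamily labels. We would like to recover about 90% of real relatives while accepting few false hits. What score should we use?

Keep the aligner's residue pairings, but score each hit by the RMSD of a single rigid fit of your input structures. An RMSD measured after fragments move independently forgives differences in overall arrangement. Unrelated proteins also have similar short pieces, so their values drop sharply and overlap more with those of relatives, even when bends are capped or penalized.

1. Export the N matched pairs. If the program finishes by adding residues under a rigid distance cutoff, try to get the list from before that stage, which shifts both length and RMSD.
2. Read the matched Cα positions from the input files, ignoring the superposed output and fragment transformations.
3. Center each domain on its matched atoms, giving column vectors aᵢ and bᵢ.
4. Build H = Σ bᵢaᵢᵀ and take the singular value decomposition H = USVᵀ. The rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ.
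5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Keep every pair, because badly fitting matches help expose false hits.
6. Score s = RMSD − mN, with low values favoring homology. On training pairs, pick the m and threshold that reject the most negatives while retaining 90% of relatives.
7. For a p-value, standardize s by the mean and standard deviation of random unrelated pairs. Use the lower normal tail once you have checked that a normal distribution fits.

Your new RMSDs should generally exceed the bent ones over identical residues. How much classification improves is not well established, so compare both versions' true negative rates at equal sensitivity on held-out superfamilies. Assess hard decoys separately, since random pairs flatter performance.

These features have not been shown to distinguish relatives from unrelated enzymes sharing a fold. Real relatives with large hinge motions may also score badly, so inspect those and consider scoring their domains individually.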